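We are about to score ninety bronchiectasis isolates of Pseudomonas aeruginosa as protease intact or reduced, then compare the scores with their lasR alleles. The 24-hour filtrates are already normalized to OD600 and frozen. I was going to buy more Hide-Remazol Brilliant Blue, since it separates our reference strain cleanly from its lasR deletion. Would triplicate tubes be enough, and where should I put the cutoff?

Buy skim milk agar and Elastin-Congo Red instead, and run your triplicates on both. Deficient clinical isolates can give normal hide readings, and neither replication nor a clean reference result protects you from that. Casein and elastin activities typically drop by around two-thirds or more.

Calibrate with diluted wild-type filtrate and, without consulting alleles, place each cutoff between proficient and deficient controls. Score two lows as reduced and two retained activities as intact, retesting anything else. Few backgrounds have been examined, so confirm separation with clinically derived parent and mutant pairs.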